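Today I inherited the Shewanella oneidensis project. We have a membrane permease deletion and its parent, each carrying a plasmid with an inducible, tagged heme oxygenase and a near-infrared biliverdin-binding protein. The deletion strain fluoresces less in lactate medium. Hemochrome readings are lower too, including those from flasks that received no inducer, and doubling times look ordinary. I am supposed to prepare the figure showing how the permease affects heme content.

I started to write “the deletion lowers heme,” but that is unjustified. I was treating the flasks without inducer as though they had no sensor. They still carry a gene for an enzyme that breaks down heme, and slight expression could affect the two strains differently. Neither accurate chemistry nor healthy growth excludes that. This mutant could actually be heme-rich without the construct.

The figure needs three pairs of cultures: empty vector, uninduced sensor and induced sensor. I'll grow independent replicates together, with identical medium, heme supply and harvest time, and calculate R = mutant / parent from chemical heme per unit biomass. The empty-vector R determines my caption. I'll confirm it by both hemochrome and porphyrin fluorescence, subtracting an unheated blank for the latter, and leave the direction open if they conflict.

Next I'll put a confidence interval on log(R with sensor) − log(R without sensor) to see whether the construct changes the effect. Blotting uninduced cells for the tag can reveal leakage, though it cannot prove causation. Support for reversals is slim, and our deficit may well survive, but I have to measure it.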